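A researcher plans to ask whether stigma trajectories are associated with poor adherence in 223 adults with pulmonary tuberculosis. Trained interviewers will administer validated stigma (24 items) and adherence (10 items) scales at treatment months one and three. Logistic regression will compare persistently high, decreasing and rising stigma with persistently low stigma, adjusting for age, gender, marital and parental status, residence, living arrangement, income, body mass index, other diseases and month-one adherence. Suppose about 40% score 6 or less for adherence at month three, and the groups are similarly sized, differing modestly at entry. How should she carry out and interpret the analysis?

I'll start with what each step does besides its job. The interviewer collects answers but may also discourage admissions of missed doses. That would need to differ appreciably by stigma group to create an association, and private, standardised interviews should limit it.

Adjusting for month-one adherence also removes variation shared with stigma. Could it leave too little to separate them? That takes strong overlap, with variance inflation around five or more, which is unlikely with similarly sized groups differing modestly at entry.

The cutoff turns scores into about 89 events, and the covariates consume information. With roughly 13 to 16 coefficients, I'd expect wide but usable intervals, with Firth estimation as a check if categories are sparse.

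I'd have her proceed as planned, coding 6 or less as poor adherence, using persistently low stigma as the reference, and reporting crude and adjusted odds ratios with 95% intervals. A ratio above one means greater odds of poor month-three adherence at the same starting adherence and covariates. At 40% prevalence, odds ratios overstate risk ratios, so adjusted probabilities will help. The results are associations, since stigma and adherence change over the same period.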